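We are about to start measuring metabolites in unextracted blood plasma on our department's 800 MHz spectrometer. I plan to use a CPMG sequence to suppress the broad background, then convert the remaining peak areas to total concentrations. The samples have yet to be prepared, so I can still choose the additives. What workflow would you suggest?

Add formate and TSP, and quantify against formate, as TSP loses intensity with albumin. Protein also broadens and weakens metabolite peaks, so areas alone can underestimate totals by up to half.

At 600 MHz with an 80 ms echo train, the remedy is:

Total = visible concentration × (0.567 × extra width + 0.9984)

Extra width is a resolved peak's full width at half maximum in Hz, less its width in a matching, well-shimmed, protein-free solution, less formate's sample-minus-standard width difference.

Your field may need a different slope. Begin by measuring nonvolatile metabolites in a few plasmas, both intact and after methanol extraction with a recovery standard. Agreement within about 10% means you can keep the raw values. Otherwise, apply the formula and adopt it if the discrepancy disappears.

Recalibration might close a remaining gap. Titrate 0–18 g/L albumin into 6.025 mM TSP containing formate, and regress the ratio of protein-free to observed TSP area on shim-corrected broadening.

Use whichever calculation matches the extracts, and assay absent or heavily overlapped metabolites another way.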